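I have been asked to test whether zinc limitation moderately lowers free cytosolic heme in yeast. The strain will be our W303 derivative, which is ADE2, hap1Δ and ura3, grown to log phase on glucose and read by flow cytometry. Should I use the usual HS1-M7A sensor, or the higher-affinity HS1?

I would be carrying a rule from one laboratory lineage into another, and such rules can rest on mutations nobody intended. Some rd6 mouse colonies, for example, hide a second mutation that makes their retinal disease look far worse than it is.

M7A's reputation does rest on one, the defective HAP1 of S288C. Ordinary W303 has functional Hap1 and much less free heme, despite being healthy, so M7A is usually nearly empty and HS1, about 70% full, is better placed to show a drop.

But that requires working Hap1, and our strain's gene is deleted. I can expect M7A at roughly 25–60%, with room in both directions, whereas HS1 would be at least 95% full and could hide a moderate decline. I will use M7A, calibrate its empty and full ratios as always, and run the zinc series.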